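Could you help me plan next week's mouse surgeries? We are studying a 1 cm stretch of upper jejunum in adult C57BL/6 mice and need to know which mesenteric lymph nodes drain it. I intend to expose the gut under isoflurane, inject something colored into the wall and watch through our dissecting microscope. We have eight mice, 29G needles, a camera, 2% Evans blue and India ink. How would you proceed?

First buy black Chinese calligraphy ink; AMI is known to work. It stays near the injection and reaches the node within seconds. Your Evans blue will drain, but at 2% it spreads too widely to assign a segment, as does Chicago blue. India ink, like graphite, stays put without visibly draining, so a perfect injection can look negative.

1. Pilot the calligraphy ink, as supplied, in one mouse's ileum. Accept it if the deposit stays compact and a lymphatic and node darken within a minute. This matters because the ranking rests on qualitative observations of one brand of each ink.
2. In the remaining mice, expose the nodes and start recording.
3. Slide the needle horizontally into the jejunal wall, bevel up, and inject 10 µl. A small subserosal pocket shows that you missed the lumen.
4. Follow the lymphatic and photograph at one minute.

Counting the four small-intestinal nodes from the proximal end, expect the first and second to darken. If good pockets form but nothing drains, change the ink before questioning your technique.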